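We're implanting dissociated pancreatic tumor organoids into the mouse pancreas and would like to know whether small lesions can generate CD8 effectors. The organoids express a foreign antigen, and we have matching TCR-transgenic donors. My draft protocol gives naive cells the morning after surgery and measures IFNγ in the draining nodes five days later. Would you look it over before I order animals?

Move your main transfer to a time when the grafts are established but the nodes are still clear. Cells dying after implantation may activate antigen-presenting cells and flatter your result. In lung melanoma, the next-day response is exceptional: settled nodules supply ample antigen yet produce few effectors, even without growth or nodal spread. Reports conflict, and pancreas may differ, so test it directly.

Keep your next-morning group as the positive control. Add unimplanted mice, a group with invaded nodes and, if available, a noninvasive organoid line, all with matched harvest intervals.

Choose dates using nodal qPCR for a tumor transcript, covering transfer and harvest. Set background with normal nodes, calibrate with 1 to 1,000 spiked cells, and confirm by outgrowth.

Stain one cohort for CD69 at 24 hours. Stain another for IFNγ on the fifth day, after five hours with peptide. If neither rises, suspect insufficient antigen. If only CD69 rises, suspect incomplete differentiation, then verify division and rule out IL-4, IL-5, IL-9, IL-10 and IL-17 production.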